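A fly geneticist would naturally assume that a driver named for GABA neurons manipulates only those neurons. One widely used line also acts in larval insulin-producing cells, which control growth, so a size change can be blamed on the wrong population. Any selection tool needs a survey of everything it catches, including those brought to our facility.

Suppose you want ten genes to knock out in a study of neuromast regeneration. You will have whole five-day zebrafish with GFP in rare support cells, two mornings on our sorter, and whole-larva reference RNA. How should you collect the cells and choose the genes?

Your reporter, like the driver, is being asked to discriminate throughout an animal, and anything else selected will be mistaken for your target. Digressive as a gut check may seem, digestive cells can apparently co-sort, putting abundant, pancreas-specific enzymes above true markers and stress genes. You could spend months knocking those out.

GFP-versus-PE gating and microscopy are insufficient. Unlike the fly problem, this one may involve autofluorescence as well as stray expression, so bring reporter-negative siblings to set the gate, and also image transgenic viscera. We recommend pilot qPCR for elastase, trypsin and chymotrypsinogen, followed by removal of the viscera if they are enriched. Search as far down as known support cell markers, and confirm candidates in situ before ordering guides.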